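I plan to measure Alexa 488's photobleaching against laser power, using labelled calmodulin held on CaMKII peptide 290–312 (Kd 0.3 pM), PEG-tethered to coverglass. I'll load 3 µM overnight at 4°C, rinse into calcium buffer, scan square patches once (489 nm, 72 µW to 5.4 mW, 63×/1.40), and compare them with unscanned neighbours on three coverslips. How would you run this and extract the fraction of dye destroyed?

The scanned-to-unscanned ratio will give you total fluorescence loss, but you cannot equate that with dye destroyed, because illumination can also release labelled calmodulin from the peptide. Use covalently attached Alexa 488-calmodulin for the bleaching measurement.

The 0.3 pM Kd describes an undamaged complex. Excited dye generates reactive species that can oxidise nearby residues, including the methionines with which calmodulin grips its target. A weakened complex can then dissociate, carrying away intact dye. Release and bleaching both increase with exposure, and unscanned neighbours experience neither, so the ratio would overstate bleaching and could distort its power dependence.

Run the same power series on peptide-held and covalently attached calmodulin at similar surface densities. Fix dwell time, pixel spacing and buffer, and measure power at the sample. Image at low power before scanning and after a fixed recovery period and rinse, allowing reversible dark states to relax. After background subtraction, calculate loss as 1 − (patch after/patch before)/(neighbour after/neighbour before), treating each coverslip as one replicate.

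Loss on the covalent surface estimates the fraction destroyed. Extra loss on the peptide surface suggests release, although attachment can alter the dye's environment. Check by adding Alexa 647-calmodulin after scanning, since excess red signal in the patches reveals vacated sites. That gives a lower bound on release, because damaged peptides may not rebind.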